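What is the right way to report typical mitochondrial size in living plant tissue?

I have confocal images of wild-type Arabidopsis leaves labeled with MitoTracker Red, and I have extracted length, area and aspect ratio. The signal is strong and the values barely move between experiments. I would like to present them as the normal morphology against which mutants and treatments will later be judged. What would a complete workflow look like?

Your values describe stained mitochondria, which can look bigger and more elongated than those marked with a fluorescent protein. A shift shared by every sample will repeat perfectly well, so normal morphology needs a dye-free measurement.

1. Above all, establish the baseline in unstained plants stably expressing a bright matrix reporter. Reporters can disturb shape too, so check key findings with one targeted elsewhere, such as the outer membrane. Cross the reporter into your mutants.

2. If you want to keep using dye, divide reporter seedlings between staining and mock staining. Keep solvent, incubation, rinses and time under the coverslip equal.

3. Segment the reporter channel identically in both groups. Find each seedling's median length and average these by group. Percentage bias is 100 × (stained / mock − 1). Bootstrap whole seedlings for a confidence interval. A positive bias suggests that the organelles themselves have changed.

4. Overlay both channels in stained cells. Wider dye outlines point to a labeling or imaging artifact. Matching outlines are insufficient reassurance, because real elongation shows in both.

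5. If there is bias, use less dye for less time and repeat. Accept the protocol only when the interval excludes any difference that would change your conclusion.

6. Hold cell layer and light history constant. Two to four hours of high light lengthens epidermal mitochondria, while mesophyll mitochondria remain rounded.

7. Examine unexpected shapes by electron microscopy of undyed tissue, allowing for the way thin sections underestimate length.

The evidence is narrow. The cause is unproven and no general error size or safe dose is known, which is why you test your own protocol.

If dye images are all you can get, label the lengths as stained and possibly overestimated. They can still expose a strong treatment effect between identically stained groups, though its magnitude needs confirming with a reporter.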